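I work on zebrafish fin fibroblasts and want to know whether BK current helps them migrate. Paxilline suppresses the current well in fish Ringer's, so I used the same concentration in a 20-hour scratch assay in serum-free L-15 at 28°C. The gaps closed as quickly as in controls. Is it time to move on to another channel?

First check that paxilline works in L-15. Even serum-free medium can weaken a blocker within minutes, though that isn't established for every drug. Incubate your dose, and multiples up to several tens of times higher, in L-15 at 28°C for 15 minutes, and separately with cells for 20 hours. Test these on voltage-clamped cells alongside fresh drug in Ringer's. Percentage block is 100 × (1 − current with drug / current in matched drug-free solution). If your dose fails after 20 hours, repeat the scratches with doses reaching strong block. Until block is verified, normal closure is inconclusive.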